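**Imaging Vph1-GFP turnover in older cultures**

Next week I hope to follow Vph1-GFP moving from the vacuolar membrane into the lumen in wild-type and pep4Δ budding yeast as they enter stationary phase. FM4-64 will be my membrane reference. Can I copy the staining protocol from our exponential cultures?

**Best answer**

Start with a 3 h chase instead of 0.5 h, after pulsing at 2 µM for 5 min and washing. The dye reportedly reaches vacuoles more slowly in early stationary phase. In one background at minimum, pep4Δ lags further, leaving many cells with surface dye and puncta at 3 h, so your reference could mark the wrong membrane. Count clean rims in each strain at equal culture age. Use FM4-64 where nearly all cells pass, and otherwise find the vacuole by transmitted light.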